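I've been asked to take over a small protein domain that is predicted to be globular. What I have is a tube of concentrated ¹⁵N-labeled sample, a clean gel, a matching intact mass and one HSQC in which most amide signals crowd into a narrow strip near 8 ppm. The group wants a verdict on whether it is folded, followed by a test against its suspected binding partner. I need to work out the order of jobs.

The usual move is to call it unfolded and start refolding, but that assumes the spectrum represents the whole sample. If folded molecules are sticking together, their rigid residues broaden out of sight, and I see only mobile stretches and whatever fraction is unfolded. Neither the gel nor the mass would normally warn me. I could spend weeks replacing good protein.

First I'll work out the expected backbone count, residues minus prolines minus one, and see how far short I am. A big gap hints at broadening, though crowding hides peaks too.

Then comes the experiment that matters most. I'll take an aliquot down to about 20 μM, record it, and record again after each addition of CHAPS up to around 10 mM, with pH and temperature unchanged. I mustn't quit before trying both together. Sensitivity goes as concentration times the square root of scans, so I need long bookings and low contours. The recipe has little evidence behind it, so my own counts of dispersed and total peaks will pick the gentlest condition that gets near the target. Size exclusion can cross-check particle size.

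If lots of outlying peaks appear, I'll keep the preparation as probably folded, without claiming its disulfides are native. Strong leftover central peaks could mean some aggregate survives. If I get nearly every peak, sharp and still bunched, I'll turn to scrambled disulfides, missing cofactors and the construct ends.

For binding, I won't believe a negative in CHAPS, which might itself get in the way. I'll put the label on the partner, omit detergent and add a slight excess of unlabeled domain. Peaks may fade without moving if the partner joins a large particle, so I'll measure heights as well as positions. To guard against mere stickiness, I need a nonbinding domain as a control, plus affinities for constructs with and without this domain.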